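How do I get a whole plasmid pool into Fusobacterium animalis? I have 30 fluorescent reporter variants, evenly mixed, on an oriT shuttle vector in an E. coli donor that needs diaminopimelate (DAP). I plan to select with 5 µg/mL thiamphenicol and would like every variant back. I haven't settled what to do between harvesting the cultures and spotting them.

Best answer: The gap in your protocol is where people tend to insert a trick from another organism, usually heat shock. But a stress that makes one bacterium a better recipient can be useless in the next. With F. animalis, 15 minutes at 42°C offers no significant advantage, and choosing it could forfeit three quarters of the attainable efficiency. You might get colonies and still lack many variants.

The stress to start with is ethanol, which gives about a fourfold increase by an unknown mechanism. Only one strain supports that figure, so test yours against heated and untreated cells before using the library.

Wash both cultures in antibiotic-free medium. Give the recipient alone 15 minutes in 12% (vol/vol) ethanol, and wash it out. Mix with donor, pellet at 1,500 × g for five minutes, and spot on Columbia agar with hemin, menadione and 300 µM DAP. Mate anaerobically at 37°C for 18 to 20 hours, then select without DAP.

Aim for upwards of 190 independent transconjugants. At the untreated 10^-8 to 10^-7 per recipient, that takes about 2 to 20 billion cells, or a quarter as many if the gain holds.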